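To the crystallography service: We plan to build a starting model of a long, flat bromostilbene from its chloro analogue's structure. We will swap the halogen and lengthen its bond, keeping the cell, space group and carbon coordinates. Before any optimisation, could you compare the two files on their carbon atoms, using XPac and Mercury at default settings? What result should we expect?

Reply: Both programs can judge a whole crystal from part of it, which exaggerates likeness whenever the omitted part differs. XPac can report 3-D similarity from alternate molecules, and with molecules this long, Mercury's 15 can all lie in one double layer. Independently determined structures would therefore need an inspected construct and an overlay of 20 to 30 molecules.

Your files, however, have no difference to overlook. The same coordinates, cell and symmetry put every carbon in the same place throughout both models. Expect a 3-D construct and 15 of 15 molecules overlaid, with essentially zero deviation. We will run the defaults, allowing for the changed halogen.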